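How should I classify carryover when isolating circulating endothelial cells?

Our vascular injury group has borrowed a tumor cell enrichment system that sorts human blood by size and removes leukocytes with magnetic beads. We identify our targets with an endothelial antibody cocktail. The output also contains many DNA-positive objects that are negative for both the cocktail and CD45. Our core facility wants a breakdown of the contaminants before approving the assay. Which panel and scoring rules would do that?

Add fluorescent concanavalin A and score bare nuclei as a category of their own. Free nuclei can be large enough to travel with nucleated cells, yet offer no surface antigens to beads or staining antibodies. After this type of enrichment they can be the biggest contaminant, considerably exceeding erythroblasts, so a panel of lineage markers alone might leave around half your background nameless. Concanavalin A reveals them by binding mannose-containing glycans in the nuclear envelope.

Build the panel from the lectin, a DNA dye such as DRAQ5, your endothelial cocktail, CD45/CD16, glycophorin A and CD41. Acquire brightfield images as well.

Next, find a lectin concentration and threshold that distinguish deliberately isolated nuclei from intact cells, including endothelial cells. This matters because the lectin also binds cell surfaces, and permeabilization opens up more binding sites. If you fix, try staining first and confirm that the contrast persists.

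Remove endothelial-marker-positive events from the analysis. Sort the remaining DNA-positive events as follows, always requiring the other three stains to be negative.

- Concanavalin A marks a bare nucleus.
- CD45/CD16 marks a leukocyte.
- Glycophorin A marks an erythroblast.
- Continuous membrane CD41 with appropriate morphology marks a megakaryocyte. Disregard punctate CD41, which comes from attached platelets.

Keep other patterns unclassified, remembering that they could include targets your cocktail missed. Give the core each count per milliliter of starting blood and as a fraction of all DNA-positive, cocktail-negative events.

Finally, inspect the scored nuclei to make sure cytoplasm is absent, and treat healthy donor blood the same way. These four groups can cover upward of 90% of background. If yours cover far less, troubleshoot stains and cutoffs before expanding the panel.

That expectation comes from limited tumor cell work. A different size cutoff, red-cell lysis or weaker depletion could change the mix. The stain also cannot show whether the nuclei were endothelial or were released during processing.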